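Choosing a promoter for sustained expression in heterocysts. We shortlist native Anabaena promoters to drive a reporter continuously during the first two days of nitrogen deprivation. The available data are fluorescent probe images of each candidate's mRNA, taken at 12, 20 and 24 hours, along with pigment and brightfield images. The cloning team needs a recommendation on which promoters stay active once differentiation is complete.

Heterocysts can lose hybridization signal near 24 hours and regain it by about 48, probably because envelope permeability changes. Ranking on the last available image could therefore eliminate a steadily active promoter.

1. Extend the series to 48 hours, including intermediate harvests, before rejecting anything. The timing is known for only one strain and protocol.
2. Permeabilize fixed filaments in 70% ethanol for one hour at room temperature, 3–5 hours at 4°C and one more hour at room temperature. Other treatments may shift the gap.
3. Identify mature cells by diminished pigment and thick envelopes. Dismissing late positives as fresh proheterocysts would discard the evidence you need.
4. Tabulate labeled fractions for each stage and harvest against equivalent unprobed cells, because background changes during development.
5. Run a ribosomal RNA probe alongside. If it also fails, enter "not assessable" for that candidate and time.
6. Base the recommendation on agreement with an independent assay, such as RT-qPCR on enriched heterocysts. Images alone can suggest a false stop and restart, and late positives may not represent all mature cells.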